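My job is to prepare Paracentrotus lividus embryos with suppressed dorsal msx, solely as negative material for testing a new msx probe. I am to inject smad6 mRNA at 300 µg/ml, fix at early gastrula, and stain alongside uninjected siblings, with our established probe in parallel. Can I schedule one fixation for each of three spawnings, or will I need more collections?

I'm relying on one inhibitor at a generous dose. Such treatments can spill into a related pathway, and if both pathways shape the outcome, the intended one receives too much credit.

Spillover is likely here. Smad6 is BMP-selective below about 180 µg/ml, but above about 220 it also suppresses Nodal targets, probably because the signalling machinery is similar. The ciliary band marker onecut/hnf6 then occupies the entire ectoderm. If I were describing BMP's role, I'd need a dose series and an earlier collection for chordin.

However, I only need msx gone. Blocking BMP removes it, and so does blocking Nodal, which induces BMP2/4. The probe test comes out the same by either route.

I'll keep 300 µg/ml and book one fixation per spawning. Then I'll split each batch between the probes and check that their dorsal signals disappear together.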